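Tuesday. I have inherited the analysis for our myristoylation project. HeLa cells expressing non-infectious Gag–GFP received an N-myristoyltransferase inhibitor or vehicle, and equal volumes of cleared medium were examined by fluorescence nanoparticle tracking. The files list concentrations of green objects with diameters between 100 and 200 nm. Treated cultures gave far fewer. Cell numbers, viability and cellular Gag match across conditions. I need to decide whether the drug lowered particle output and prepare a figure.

My first question is what produces the signal. If these were bulk p24 or bulk fluorescence readings, I would need to pellet the particles separately. Blocking myristoylation can apparently let unassembled Gag leave cells as soluble protein, raising the total even when budding stops.

These files, however, count individual objects of particle size. Free Gag–GFP molecules are much too small and dim to be tracked in that window, so they are not part of the count. I can take the decrease at face value without adding a sucrose spin.

I will confirm that the camera and detection settings matched, correct for dilution, and subtract the count in the blank. Then I will average the technical recordings for each culture and divide each treated concentration by its matched vehicle concentration. Independent cultures will be my replicates.

The axis will read "Gag–GFP particles, relative to vehicle". With cell numbers, viability and expression steady, my conclusion is that the inhibitor lowered particle output.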